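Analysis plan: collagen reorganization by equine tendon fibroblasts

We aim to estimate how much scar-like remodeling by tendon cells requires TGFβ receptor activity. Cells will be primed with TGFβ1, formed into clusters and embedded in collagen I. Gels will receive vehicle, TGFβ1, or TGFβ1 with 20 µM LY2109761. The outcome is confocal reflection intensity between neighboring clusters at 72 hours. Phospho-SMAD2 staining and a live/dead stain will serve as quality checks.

The only planned dose, 20 µM, is one at which LY2109761 can itself drive remodeling through MEK–ERK. SMAD stays silent and cells stay alive, so both quality checks could pass while the receptor wrongly appears unnecessary. The plan is therefore amended.

1. We will test 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ1. Drug will precede ligand by 90 minutes, with DMSO matched at no more than 0.2%.
2. Inhibition will be (T − D)/(T − C), using the TGFβ1 (T), TGFβ1 plus drug (D) and vehicle (C) signals, provided T clearly exceeds C. We will inspect each dose before fitting, since a monotonic curve conceals a rebound.
3. Drug-only signal above vehicle will count as stimulation by the compound.
4. Receptor dependence will be estimated at the lowest dose that silences SMAD and reduces remodeling without increasing cell death or the ratio of phospho-ERK to total ERK.

Suppression is expected near 2 µM, but that expectation rests on limited evidence from human skin cells. The equine titration will decide.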